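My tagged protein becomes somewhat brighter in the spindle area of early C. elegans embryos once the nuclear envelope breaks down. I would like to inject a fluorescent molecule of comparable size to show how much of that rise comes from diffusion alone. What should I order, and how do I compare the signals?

Order nonreactive, red-labeled polyethylene glycol (PEG) large enough to stay outside intact nuclei. Chemistry matters more than size here. Dextran, the customary choice, accumulates in the spindle region across sizes, so dividing by it can erase real enrichment. PEG does not, although the evidence is limited, so confirm that its spindle-to-cytoplasm ratio settles near one. Normalize each channel's spindle signal to its initial embryo intensity, then divide protein by PEG after PEG plateaus. Values above one indicate more than passive entry, without proving specific binding.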